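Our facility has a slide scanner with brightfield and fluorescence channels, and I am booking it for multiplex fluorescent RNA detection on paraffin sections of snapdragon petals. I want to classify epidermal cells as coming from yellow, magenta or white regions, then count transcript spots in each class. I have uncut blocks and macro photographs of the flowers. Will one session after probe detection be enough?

**Accepted answer:** Book an earlier session too, and scan the unstained sections in brightfield with the wax still on. Snapdragon's yellow and magenta can survive embedding, then disappear during dewaxing and hybridization. Your macro photographs cannot reliably assign colours to individual cells in shrunken sections.

Fix exposure and white balance, scan every section, and check the files before dewaxing, since you cannot retake them. Align the later fluorescence scans by veins and cell outlines. Retention has only been observed qualitatively, so compare a trial section with fresh tissue before trusting assignments near boundaries.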